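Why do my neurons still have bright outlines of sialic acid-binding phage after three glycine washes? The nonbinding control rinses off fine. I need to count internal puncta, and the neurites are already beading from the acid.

Most likely, acid simply isn't breaking the interaction. Neurons are densely covered in sialic acid, so a multivalent phage can hold on at several points. Your clean control fits with real surface binding. I would drop the glycine, since beading indicates injury that could distort your counts, and displace the phage with excess soluble receptor, which occupies its binding sites so it washes away.

If your phage binds polysialic acid, rinse twice with medium, then incubate three times for five minutes at 37°C in fresh medium containing 1 mg/mL polysialic acid (colominic acid sodium salt). Wash gently five times with PBS containing calcium and magnesium, then fix. Other sialic acid specificities need a matching competitor and may not strip as well. Check that neurites stay smooth and that cells loaded at 4°C strip to background. Uptake can continue during those 15 minutes.

If outlines remain, distinguish outside from inside by staining. Fix in 4% paraformaldehyde with 4% sucrose for 10 to 15 minutes. Block without detergent, then label surface phage with saturating anti-phage antibody and a far-red secondary. Briefly refix, permeabilize with 0.1% Triton X-100 for five minutes, and stain for phage again with a green secondary. Count green-only puncta in confocal stacks. If your phage is already fluorescent, you only need the surface stain, in a different color.

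Include a coverslip exposed to phage after fixation, without permeabilization, and stain it identically. It should have almost no green-only puncta, and if it has many, increase the first-round antibodies. Fixation can make membranes leaky, so also check that a MAP2 antibody stays out before detergent. Somata and thick dendrites will give the most reliable counts, because thin neurites are too narrow to resolve inside from outside by position.

If the outlines still swamp the puncta, try a broad-specificity neuraminidase after uptake, starting around 0.1 U/mL for 30 minutes at 37°C. Fading would also support sialic acid dependence, although some gangliosides resist digestion and trafficking continues during treatment. Lowering the phage dose tenfold and adding a 30-minute phage-free chase is another gentle way to dim the surface.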